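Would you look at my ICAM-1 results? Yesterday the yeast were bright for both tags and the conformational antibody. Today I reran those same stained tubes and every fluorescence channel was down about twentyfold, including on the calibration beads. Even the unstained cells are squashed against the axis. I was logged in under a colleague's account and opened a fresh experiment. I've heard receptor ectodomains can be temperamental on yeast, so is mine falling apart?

Your ICAM-1 is very probably fine, and this looks like a change in cytometer settings. The calibration beads dropped by the same amount, and nothing happening to your protein could dim them or reduce the autofluorescence of unstained yeast. A fresh experiment under another account most likely loaded different detector voltages or gains.

Log in to your own account and duplicate yesterday's experiment with its settings, or copy the values from yesterday's FCS files, which usually record them in the metadata. Match the fluorescence voltages, scatter settings, threshold and compensation, and check that you're viewing the same parameter, area or height, on the same axis scale. Run the beads first. If they return to about yesterday's positions, run the unstained cells and then your samples. Keep the tubes cold and dark in the meantime. A modest loss of staining overnight wouldn't be surprising, because antibodies dissociate.

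If the beads are still low with identical settings, run the instrument's daily QC and show the result to whoever maintains it. A bubble, partial clog or laser delay problem would be the next thing to check, starting with a prime and clean.

Don't try to rescue today's numbers by multiplying by twenty, since events squashed against the axis have lost resolution. Just reacquire them, or stain fresh aliquots if the tubes have sat for several days. Yesterday's result, with both tags and the conformational antibody bright, is good evidence that you have full-length protein with that epitope folded, so carry on with the experiment you had planned. Saving those settings as a named template, with target bead medians, will let you catch this in the first minute of a run.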